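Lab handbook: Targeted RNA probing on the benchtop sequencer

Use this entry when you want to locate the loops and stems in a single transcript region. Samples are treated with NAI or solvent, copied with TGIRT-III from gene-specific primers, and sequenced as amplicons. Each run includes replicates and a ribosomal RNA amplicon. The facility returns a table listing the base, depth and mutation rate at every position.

1. Mask primer sites and require 1,000 reads per position in both samples. Subtract solvent rates from treated rates to remove background.
2. Before scaling, divide adenine's average increase by the average for the remaining bases in every replicate. Provisionally expect adenine to trail. It responds well in many SHAPE assays, but can respond least with NAI and TGIRT-III. Amplicons use that same chemistry and enzyme, and extra depth cannot remove a systematic bias.
3. Compare the four bases at accessible, unpaired sites in the ribosomal amplicon. Low adenine signal there points to the assay. Always check, since the expectation derives from a single protocol.
4. Consider scaling bases separately if adenine still tells loops from stems. Otherwise, withhold its folding constraints, because scaling would inflate noise. These adjustments are unproven, so keep only one that improves the reference model.
5. Compare regions both with and without adenines. Silent adenines alone do not establish a stem.
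6. Reassess whenever the protocol changes. Other reagents, SuperScript II with manganese and stop-based readouts need not behave this way.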